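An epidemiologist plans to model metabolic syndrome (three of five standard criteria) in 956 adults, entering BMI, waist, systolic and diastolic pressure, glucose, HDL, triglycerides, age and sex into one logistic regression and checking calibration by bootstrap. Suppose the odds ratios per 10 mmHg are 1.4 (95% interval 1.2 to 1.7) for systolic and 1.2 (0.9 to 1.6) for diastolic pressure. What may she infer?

She may infer that, with the other predictors held fixed, each 10 mmHg of systolic pressure goes with about 40% higher odds of meeting the definition, plausibly 20% to 70%. For diastolic pressure the estimate is 20% higher, but the data are compatible with anything from 10% lower to 60% higher, so its added contribution is unresolved. She cannot conclude that diastolic pressure is irrelevant or that systolic matters more. Because raised blood pressure is one of the five criteria, these figures describe how the measurements relate to the classification, and carry no causal meaning.

The two pressures are correlated, as are waist and BMI, so it is natural to ask whether their coefficients can be separated. Such correlation widens standard errors without itself biasing the estimates, and the reported intervals already include that cost. A typical correlation of roughly 0.7 between the pressures would about double the variances, making the intervals around 1.4 times as wide on the log scale. Overlap severe enough to make the estimates useless would show up as very wide intervals, often with large coefficients of opposite sign. Here both estimates are moderate, point in the expected direction and have usable precision. Overlap between waist and BMI mainly affects their own coefficients. She has no need to drop or combine predictors.

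The wider diastolic interval is also unsurprising because diastolic pressure varies less between people, making 10 mmHg a larger step relative to its spread. One interval excluding 1 while the other includes it does not establish a difference between the coefficients. She should report both as mutually adjusted associations, with their intervals and the bootstrap calibration.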